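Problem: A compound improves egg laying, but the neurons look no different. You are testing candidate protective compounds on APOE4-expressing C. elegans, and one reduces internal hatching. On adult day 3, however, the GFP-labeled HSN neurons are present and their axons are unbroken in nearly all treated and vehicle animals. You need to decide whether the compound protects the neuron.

Solution: Continuous axons can still be abnormal, so score the route from soma to vulva. Sterilize all imaging groups with FUdR from mid-to-late L4, since internal larvae may distort it. On day 3, accept directly ventral and anterior-then-ventral routes. Count extra right-angle turns, atypical 45° stretches and anterior hooks, which resemble guidance errors but accumulate during adulthood. Compare abnormal fractions by chi-squared test. Tally blebbing, beading and loss separately, confirming loss without GFP. Drug testing is a new use, so check both scores against internal hatching in unsterilized siblings, including compound-only controls.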